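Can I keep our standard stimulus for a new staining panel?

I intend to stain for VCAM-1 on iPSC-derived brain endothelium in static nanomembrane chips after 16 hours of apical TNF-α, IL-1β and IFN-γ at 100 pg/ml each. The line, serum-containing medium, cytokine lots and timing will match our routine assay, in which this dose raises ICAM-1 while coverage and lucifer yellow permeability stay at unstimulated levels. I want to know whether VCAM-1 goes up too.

A staining signal can be read as activation only when the cell layer is still there and its condition is known. That becomes a problem when someone imports a dose from a different endothelial model. In one iPSC line kept serum-free on static nanomembrane chips, this mixture causes some leak at 10 pg/ml each, breaks most barriers at 25, and produces noticeable cell loss at 50 to 100. Those numbers aren't established for other lines or for medium with serum, so each system needs its own check.

Your routine assay already supplies that check. With the same cells, medium, reagents and exposure, your dose activates the endothelium while leaving both coverage and permeability unchanged. You don't need to know whether the line, the serum or something else accounts for the tolerance, and changing the antibody afterward does not change what the cells experienced.

Keep 100 pg/ml each. Give the live layers their usual look, stain treated and unstimulated chips together, and normalize VCAM-1 to the controls from that experiment.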